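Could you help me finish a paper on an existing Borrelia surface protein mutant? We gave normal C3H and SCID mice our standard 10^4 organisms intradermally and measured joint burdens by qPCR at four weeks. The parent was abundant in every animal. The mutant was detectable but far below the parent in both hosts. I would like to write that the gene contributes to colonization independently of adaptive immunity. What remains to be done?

Your reading is sound, and you can keep your standard dose. Dose becomes a concern when a mutant matches its parent in immunodeficient mice, because a generous inoculum may let a weak strain catch up. Yours remains far behind in SCID mice, so a lower dose is unnecessary for showing that the defect persists.

1. Confirm the result at 10^4 in about ten fresh mice per group, adding the complemented mutant to tie the defect to the gene.

2. For each host, subtract mean log10 mutant burden from mean log10 parent burden, and give a confidence interval.

3. If you also want to know whether adaptive immunity widens that gap, run the hosts together and test the strain-by-host interaction.

4. To describe when the defect begins, sample the inoculation site in normal mice around day three, and check seroconversion later.

If complementation restores colonization, write your sentence as planned. Add that the result leaves room for a further role in evading adaptive responses, and that it does not distinguish attachment from resistance to innate defenses.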